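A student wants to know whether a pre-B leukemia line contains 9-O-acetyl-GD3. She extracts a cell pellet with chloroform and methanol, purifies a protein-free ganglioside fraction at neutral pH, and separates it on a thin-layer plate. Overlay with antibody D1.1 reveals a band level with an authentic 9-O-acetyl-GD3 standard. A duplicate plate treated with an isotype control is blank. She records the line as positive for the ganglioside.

**1. When does D1.1 binding leave the carrier molecule uncertain?**

It does so when cellular proteins are present, as in lysates, intact cells and tissue sections. The antibody binds a glycan, and glycoproteins may display similar terminal sugars. Pre-B leukemia lysates give many bands, among them one around 100 kDa assigned to sialylated nucleolin and another around 75 kDa. Even SDS-PAGE and transfer leave detectable O-acetyl sialic acid on proteins. Staining whole cells thus cannot isolate the lipid's contribution.

**2. Could those proteins explain this student's band?**

They could not, because she loaded a protein-free ganglioside fraction. Nucleolin and the other proteins never reached the plate. Immunoprecipitation or lectin enrichment of proteins would add nothing to the interpretation of this band.

**3. What should she report?**

She should keep her conclusion that the line contains 9-O-acetyl-GD3. The purified lipid binds the antibody and migrates with the standard, while the isotype control is negative. She can present the sample and standard lanes beside the control plate in the usual way.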